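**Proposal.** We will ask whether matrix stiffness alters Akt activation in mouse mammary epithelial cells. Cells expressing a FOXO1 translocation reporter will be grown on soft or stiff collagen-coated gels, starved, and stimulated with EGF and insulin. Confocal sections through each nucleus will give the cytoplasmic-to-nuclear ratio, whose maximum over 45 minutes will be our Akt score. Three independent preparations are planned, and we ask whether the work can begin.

**Review.** Flatter cells on stiff gels invite concern about out-of-focus light, but confocal sectioning largely deals with that. My reservation is about assigning a substrate's movement to one enzyme during the opening burst of signalling. A substrate can have several masters, and the one that dominates later need not be alone at the start. Subtracting a baseline doesn't help, since the extra input arrives with the stimulus.

Here the substrate is the FOXO1 reporter, and the score may include export that Akt did not cause. Should stiffness alter that component, you would report a change in Akt that might not exist. For your mouse cells this is a suspicion. In starved human MCF10A cells given the same factors, however, the reporter is Akt-specific only after about an hour. Other kinases are probably responsible, though none is confirmed.

Before beginning, please extend the recording to six hours on both gels. Include unstimulated cells, and pretreat stimulated cells with vehicle or with each of two distinct Akt inhibitors at its lowest fully effective dose. Be prepared for inhibited traces to climb and then fall back. Start scoring where the inhibitor-resistant share of the response stays near zero for both drugs on both gels. Then replace the maximum with each cell's baseline-subtracted median over a common window, such as 90-360 minutes if the controls support it.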